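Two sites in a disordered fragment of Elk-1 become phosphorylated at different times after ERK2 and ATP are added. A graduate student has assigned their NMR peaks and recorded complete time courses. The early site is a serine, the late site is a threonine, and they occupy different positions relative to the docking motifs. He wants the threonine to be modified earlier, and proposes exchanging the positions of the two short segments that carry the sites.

**Question 1. When would relocating a site be a poor way to change its timing?**

It is a poor choice for JNK1 sites roughly 13 to 43 residues downstream of a D-motif. There, rates depend mainly on the flanks and the acceptor, with serine faster than threonine. A relocated segment largely keeps its rate unless it goes upstream, where reaction is strongly suppressed. A near serine and a far threonine can therefore suggest a distance effect that is really due to sequence.

**Question 2. Does that concern change this student's plan?**

No. He is using ERK2 with Elk-1, where position relative to the docking motifs does govern rates. Moving the late segment into the early site's position is a sensible approach, and he should go ahead. He has no need to redesign the acceptors or equalise the flanks first.

**Question 3. How should he carry out the experiment and read the result?**

First, he should exchange the segments while leaving the docking motifs and overall length unchanged. Second, he should confirm the peak assignments in the new construct with single alanine mutants, because relocation can shift peaks. Third, he should record time courses for the original and rearranged fragments at the same temperature and the same kinase, substrate and ATP concentrations. Fourth, he should convert intensities to fractional occupancy and follow both sites until they level off. Finally, he should compare the times to half occupancy across replicates. Sites in Elk-1 compete for the kinase, so he should read these times from the curves without assuming independent exponentials.

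If the threonine now reaches half occupancy sooner, he has achieved his aim and can attribute the change to the rearrangement. Findings on site order are mixed between laboratories and may not hold for every construct, so this direct comparison also serves as his check.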